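**Aortic restriction for imaging validation**

Staining for the activation marker CD69 is used to rank T cell receptors by sensitivity. The marker builds towards a plateau, so overnight incubation lets a poor receptor catch a good one. At four hours they can still be told apart. In general, the size of an effect depends on how long it has had to even out.

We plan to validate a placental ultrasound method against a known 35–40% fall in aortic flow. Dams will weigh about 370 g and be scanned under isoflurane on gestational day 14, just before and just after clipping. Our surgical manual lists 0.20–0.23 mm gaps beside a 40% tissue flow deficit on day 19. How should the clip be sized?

The only reference value comes from days after the moment of interest, leaving time for the disturbance to diminish. Day 19 stands where the overnight stain does, although the evening out here is probably vascular compensation. Using that value would validate the method against a far larger change than claimed. Reading earlier is only part of the remedy, because the vessel and quantity must match too.

On the small amount of evidence available, 0.23 mm lowers distal aortic flow by about 85% at placement. Size the clip as follows.

1. Start at 0.43 mm, keeping 0.38 and 0.48 mm spacers ready.
2. In pilot dams, fit a transit-time probe distal to the clip site, above the iliac bifurcation.
3. Under steady anaesthesia, record ten minutes before clipping and five afterwards.
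4. Calculate the reduction as 100 × (1 − after/before).
5. Widen or narrow the gap slightly until the reduction is 35–40%, and use that gap for imaging.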